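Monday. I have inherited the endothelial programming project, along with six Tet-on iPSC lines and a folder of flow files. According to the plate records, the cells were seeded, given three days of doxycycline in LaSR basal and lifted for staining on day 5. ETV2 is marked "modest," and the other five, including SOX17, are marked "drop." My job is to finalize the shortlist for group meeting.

I notice that these cells were never passaged and saw only one induction medium. Either could explain a poor score. Sparse replating alone can bring SOX17 from a trace of VE-cadherin to approaching half the cells, and ETV2 can do about three times better in plain DMEM/F12 than in LaSR. I cannot drop anything yet.

First, I will start induction at about 10% confluence, with near-confluent wells for comparison, since ETV2 can do very well when crowded.

The essential experiment crosses medium with passaging. Every line gets LaSR basal, mTeSR and plain DMEM/F12, with maintenance medium and added growth factors fixed. I will keep insulin out of the DMEM/F12 because it lowers ETV2 conversion. On day 2, half the wells get Accutase and go onto laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and doxycycline. The rest stay put. I also need uninduced controls and replating densities on either side.

Then come the refinements. I will compare three, four and five days of induction in replated cells, expecting a smaller gain, and titrate doxycycline, remembering that SOX17 needs at least 500 ng/mL for full effect. If CD31 lags, I will add 25 ng/mL FGF2 from day 2, though I cannot assume it rescues unpassaged wells. Last, I will compare E8 with TeSR for maintenance.

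I will score VE-cadherin, CD34 and CD31 individually. Percentages can hide cell loss, so I also want yield per starting cell: (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells).

Support for replating comes mostly from one SOX17 line, so hits must repeat in another background. They must also take up acetylated LDL, form tubes and induce ICAM1 after TNF-α. Anything with verified expression that stays low across media, densities and durations can go. Until then, the shortlist remains open.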